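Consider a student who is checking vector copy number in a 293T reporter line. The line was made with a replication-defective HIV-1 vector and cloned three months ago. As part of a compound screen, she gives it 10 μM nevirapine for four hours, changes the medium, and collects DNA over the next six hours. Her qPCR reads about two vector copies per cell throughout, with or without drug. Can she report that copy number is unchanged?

Yes, she can. You would hesitate over a flat curve if she had paused newly entered particles, because their cDNA synthesis can stay suppressed for hours after nevirapine leaves the medium. In that experiment, you would have to measure the restart. But notice when this line was cloned. Reverse transcription finished months ago, and the integrated vector is now copied with the chromosomes by cellular polymerases. There is no paused reaction to recover. She should normalize to her genomic reference, compare treated and untreated replicates, and report the copy number as usual.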